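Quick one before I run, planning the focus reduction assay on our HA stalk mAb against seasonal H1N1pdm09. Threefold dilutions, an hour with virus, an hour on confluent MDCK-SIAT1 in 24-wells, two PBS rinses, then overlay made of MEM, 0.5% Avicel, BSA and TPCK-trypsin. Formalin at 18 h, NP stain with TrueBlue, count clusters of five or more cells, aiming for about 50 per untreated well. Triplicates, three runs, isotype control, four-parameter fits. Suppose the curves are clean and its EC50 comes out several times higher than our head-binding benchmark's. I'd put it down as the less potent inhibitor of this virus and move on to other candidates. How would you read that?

Let's track where the antibody is while the virus goes through its cycle. For the first two hours, it can bind virions and accompany them into cells. Then we rinse twice and add an overlay containing no antibody. Any virus that got through now spends the rest of the 18 hours making progeny that bud, get activated by trypsin and infect neighbors essentially unopposed.

That schedule suits a head binder, which typically blocks attachment. A stalk antibody can block fusion if it rides into the endosome, so we should still see neutralization. However, it may also hinder cleavage of new HA0 and impair release, partly by obstructing neighboring neuraminidase. Those steps happen after we have washed it away. Clean curves could therefore capture most of the benchmark's activity but only part of our candidate's.

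Could the rinses also strip bound antibody? That is possible with a fast off-rate, but bivalent binding and uptake during the hour on cells make it a lesser concern. Avicel should keep spread local, about 50 foci should be resolvable in a 24-well at 18 hours, and BSA in place of serum leaves trypsin active. The five-cell threshold is reasonable here, although counts alone would poorly describe an antibody that mainly shrinks foci.

I would read the higher EC50 as weaker entry neutralization under these conditions, and I am fairly sure that dropping the antibody on that basis risks underrating it. Before deciding, we should add one arm in which both antibodies and the isotype control stay in the overlay at their matching dilutions, and score stained area as well as focus number. The gap may well persist, since head binders are often more potent. If it does, we can call ours the weaker direct inhibitor of this virus in culture, whereas a closing gap would justify keeping it.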